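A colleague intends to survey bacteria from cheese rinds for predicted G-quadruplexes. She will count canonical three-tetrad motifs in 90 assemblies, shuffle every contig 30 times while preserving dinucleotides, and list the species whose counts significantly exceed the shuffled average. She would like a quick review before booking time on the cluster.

Observed counts come from sequence with its regional composition intact, whereas these expected counts come from sequence mixed across whole contigs. In oral bacteria, preserving composition within 1-kb windows removes roughly four-fifths of enrichment calls. That isn't established for rind communities, so she should check by repeating her shuffle and test within such windows.

Lost calls would not prove the motifs accidental, as either diffuse G-rich background or repeats and clusters could be responsible. I recommend proceeding with both nulls, tabulating both verdicts and marking motifs whose sequences recur.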